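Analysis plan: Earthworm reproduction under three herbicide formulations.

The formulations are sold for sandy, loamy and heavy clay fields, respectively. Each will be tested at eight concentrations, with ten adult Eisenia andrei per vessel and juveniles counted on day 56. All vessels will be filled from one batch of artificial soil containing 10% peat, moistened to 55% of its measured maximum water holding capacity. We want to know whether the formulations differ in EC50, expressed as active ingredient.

Moisture will stay at the specified 55%. A shared percentage becomes misleading when worms are housed in different soils, particularly fine natural ones, which hold their water so tightly that they must be wetted further to match the suction of artificial soil. Here the field textures describe only where the products are sold. Every vessel contains the same artificial soil, so equal water content and packing give equal water availability, and the usual 40–60% range suits this material. No retention curves are needed.

We will weigh vessels weekly, replace evaporated water, and confirm that final water content is within 10% of its starting value. Controls must meet the guideline's validity criteria for survival, juvenile numbers and variability before the analysis proceeds.

For each formulation, we will fit a three-parameter log-logistic model to juveniles per vessel, allowing for overdispersion, and inspect the residuals. We will report each EC50 and the pairwise EC50 ratios with 95% confidence intervals, adjusted for the three comparisons. Conclusions will apply to relative toxicity in artificial soil.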